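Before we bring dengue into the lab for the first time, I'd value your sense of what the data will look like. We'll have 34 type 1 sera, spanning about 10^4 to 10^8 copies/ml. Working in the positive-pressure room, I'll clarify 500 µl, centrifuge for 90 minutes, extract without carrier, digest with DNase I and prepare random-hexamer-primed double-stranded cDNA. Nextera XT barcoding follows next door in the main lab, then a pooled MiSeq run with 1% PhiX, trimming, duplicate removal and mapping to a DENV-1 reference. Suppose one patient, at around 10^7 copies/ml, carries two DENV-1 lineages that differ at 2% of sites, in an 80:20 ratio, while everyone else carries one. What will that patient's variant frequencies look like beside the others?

A DENV-1 genome is about 10,700 bases long, so lineages differing at 2% of sites disagree at roughly 210 positions. At 10^7 copies/ml, 500 µl contains about five million genomes. Even 1% overall recovery leaves some 50,000, ample to represent a 20% lineage. At 1,000 unique reads per site, the sampling standard deviation is about 1.3 percentage points, with priming and mapping adding some scatter.

Random hexamers will also copy stray laboratory RNA. To imitate this mixture, however, it would have to map across DENV-1 and supply a fifth of a high-titre sample's viral reads. Unrelated viruses will not do that, and a laboratory new to dengue has no accumulated dengue stocks or amplicons. Barcode misassignment within the run, usually well below 1%, is also too small for this patient, although it could affect the weakest libraries.

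Those weak samples face a sampling problem too. At 10^4 copies/ml, only 5,000 genomes enter a carrier-free preparation, so patchy coverage and occasional high-frequency artefacts are likely. These should not form a tight, well-covered cluster of 200 variants.

The room matters for safety rather than for the frequencies. Positive pressure pushes air outward, so work before lysis belongs in an approved BSL-2 space with neutral or inward airflow, a biosafety cabinet and sealed rotors.

The mixed patient should stand out with roughly 210 variants spread along the genome and clustered near 20% minor-allele frequency, mostly within about 15–25% given good depth. Against the reference, alleles unique to the minor lineage will appear near 20%, those unique to the major lineage near 80%, and shared differences near 100%. Nearby minor alleles should occur on the same reads. The other patients should show fixed differences plus scattered variants mostly below a few percent, becoming noisier at low titre but lacking that genome-wide band.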